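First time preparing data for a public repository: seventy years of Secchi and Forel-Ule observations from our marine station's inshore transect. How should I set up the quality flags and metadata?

I'd publish one CSV with a row per station visit, a station table and a README, preserving the original readings and flagging each variable separately. Choose the repository first, as it may have a template. PANGAEA or your national ocean data centre offers curation, while Zenodo is quicker if you only need a DOI.

1. Include station, ISO 8601 date and time, decimal coordinates, Secchi and water depths in metres, integer Forel-Ule class, and observer and kit codes. Use UTC where the original time zone is known.
2. Adopt the QARTOD flags: 1 pass, 2 not evaluated, 3 suspect, 4 fail and 9 missing. Use SeaDataNet instead if your repository prefers it, and name the scheme, because the numbers differ.
3. Add a column for "disc visible on bottom", since those readings are valid lower limits. Leave missing values blank, never zero.
4. Plot colours by year, since older crews may have used only Forel's classes 1-11, creating false browning. If turbid samples (Secchi roughly 2 m or less) almost never exceed 11 in one period but often do otherwise, flag all that period's colours as suspect, noting "probably capped, exclude from trends".
5. Check for duplicates, colours outside 1-21 and Secchi exceeding water depth. Compare outliers with the logbooks before flagging, as blooms and floods produce real extremes.
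6. Describe the disc, viewing method and whether colour was read over the disc at half Secchi depth. Date every change in kit, units or position, since these can mimic trends, and write "unknown" where necessary.
7. Supply column definitions, a contact, a version number and a licence such as CC BY 4.0.

Before submitting, have a colleague plot one station using only your files. Their questions will reveal what the README lacks.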